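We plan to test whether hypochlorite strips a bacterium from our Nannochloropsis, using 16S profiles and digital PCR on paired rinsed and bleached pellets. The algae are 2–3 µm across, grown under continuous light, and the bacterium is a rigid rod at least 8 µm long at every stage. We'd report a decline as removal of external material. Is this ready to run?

Percentages alone could shift because other taxa change, but your digital PCR supplies absolute counts. You are also equating loss with an outside position, which fails when the vanishing organism lives inside too. An algal endosymbiont can slide from a third of reads to below 5% with bleach, possibly because internal DNA suffers or an extracellular stage is removed, so location ordinarily awaits imaging.

Both explanations need a bacterium that fits within its host. A rigid 8 µm rod cannot occupy a 3 µm cell, so there is no hidden population to misclassify. Go ahead with the paired pellets, and report any decline as loss of external bacterial DNA.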